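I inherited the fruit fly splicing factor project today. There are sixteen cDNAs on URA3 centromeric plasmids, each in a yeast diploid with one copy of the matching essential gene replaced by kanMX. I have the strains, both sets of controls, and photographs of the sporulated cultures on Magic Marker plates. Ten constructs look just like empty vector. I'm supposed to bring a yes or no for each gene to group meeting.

Writing "no" ten times could bury working genes. These plates can miss perhaps a third of rescues, and healthy native controls won't tell me whether background hides feeble ones. I'll dissect tetrads for all ten, with both controls, and allow a week on YPD. Recurring tiny or third survivors count if they're G418-resistant, Ura-positive, and dead on 5-FOA. A "no" needs sound controls and no rescue by the time I've seen about fifteen plasmid-bearing wild-type spores. Experience elsewhere is mixed, so I'll check my tetrads against the photographs.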